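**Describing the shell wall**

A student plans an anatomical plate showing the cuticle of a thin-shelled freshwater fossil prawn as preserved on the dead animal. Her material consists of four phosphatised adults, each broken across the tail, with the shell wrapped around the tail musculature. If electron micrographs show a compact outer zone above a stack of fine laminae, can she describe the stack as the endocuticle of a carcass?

Laminae arise as a prawn builds its cuticle from successive sheets of fibres, and phosphatisation can preserve the pattern finely enough for it to show on a fracture. The appearance and position of these laminae are the ordinary basis for recognising the layers of a fossil shell.

A difficulty enters when the pattern is also made to prove that an empty shell belonged to a dead animal. Moults can remain laminated too, as is known from adults of one thin-shelled freshwater species. In the student's material the shell still surrounds the tail musculature, so all four individuals are carcasses whatever their laminae look like.

She can therefore follow normal descriptive practice. She should choose breaks running as nearly perpendicular to the surface as possible, photograph the full wall at comparable positions, and mark the boundaries between layers. Closer views will record the spacing of the laminae, and one wider view should include the underlying muscle. She should then caption the laminated inner zone as endocuticle from a carcass.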